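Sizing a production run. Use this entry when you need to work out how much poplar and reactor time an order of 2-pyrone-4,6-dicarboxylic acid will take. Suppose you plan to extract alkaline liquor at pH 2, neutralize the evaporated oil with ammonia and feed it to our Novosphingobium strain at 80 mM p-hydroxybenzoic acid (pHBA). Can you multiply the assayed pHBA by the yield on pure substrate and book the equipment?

That estimate could overstate output, because concentrated oil-derived feed can convert poorly, possibly owing to ammonium or accompanying organics.

1. Record base consumption, since ammonium per pHBA can be about fourfold that of pure substrate.
2. Sum reactor ammonium, including pH control, because even low ratios can supply too much.
3. Test dilutions, since weaker feed may meet the order.
4. If none does, try pH 5.5 extraction and water back-extraction. The ratio falls near one, though better conversion at equal strength remains unproven.
5. Book equipment using the yield measured on your chosen feed.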